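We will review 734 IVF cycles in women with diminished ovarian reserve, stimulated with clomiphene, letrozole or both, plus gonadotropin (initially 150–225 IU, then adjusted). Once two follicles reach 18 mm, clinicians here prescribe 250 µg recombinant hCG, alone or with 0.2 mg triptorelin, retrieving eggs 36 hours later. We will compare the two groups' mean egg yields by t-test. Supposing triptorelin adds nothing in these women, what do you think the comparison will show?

The trigger is chosen by clinicians who have already seen the follicle scans, oestradiol levels and any previous cycles, all of which predict egg yield. Requiring two follicles at 18 mm does not equalize the groups, because one woman may have only those two while another has five more close behind. When yields are only a few eggs, an average imbalance of one follicle matters.

The comparison could therefore show a significant difference even though triptorelin does nothing. If it is added for more promising cycles, the dual trigger will look better. If it is reserved for women with previous poor retrievals, it will look worse. The direction depends on local prescribing habits, and 734 cycles will narrow the confidence interval without removing the bias.

Establish how triggers were chosen, then compare yields adjusted for trigger-day follicle count, age, AMH, stimulation regimen, clinician and year, accounting for repeat cycles in the same woman. Equal means cannot be expected from the crude t-test, and a firm causal answer would need randomization at trigger.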